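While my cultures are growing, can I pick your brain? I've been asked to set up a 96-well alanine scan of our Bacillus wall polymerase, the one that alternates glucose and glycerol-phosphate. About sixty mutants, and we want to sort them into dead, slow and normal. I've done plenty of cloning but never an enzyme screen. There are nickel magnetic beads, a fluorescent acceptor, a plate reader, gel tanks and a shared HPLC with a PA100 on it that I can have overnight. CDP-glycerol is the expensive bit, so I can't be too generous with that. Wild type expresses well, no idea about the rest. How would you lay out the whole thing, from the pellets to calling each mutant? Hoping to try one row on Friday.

I'd screen by gel, including borderline mutants. On the PA100, glucose may pull short chains earlier while glycerol-phosphate pushes them later, so slow mutants could look dead.

Lyse 1 mL deep-well pellets with lysozyme and nuclease, bind to nickel beads, wash and elute in 50 µL. Check by SDS-PAGE and Bradford, then equalise concentrations so poor expressers aren't called dead.

Start with 10 µL reactions containing pH 7.5 buffer, 10 mM magnesium chloride, 100 nM enzyme, 5 µM acceptor and 0.5 mM of each donor. That's under 0.5 µmol CDP-glycerol per plate. Quench samples in excess EDTA at 10 and 120 minutes, then image fluorescence on 25% polyacrylamide gels.

Normal matches wild type early, slow lags, and dead matches empty vector late. Confirm slow and dead calls with fresh preps. Use HPLC to check single transfers, supplying only the next donor needed.

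On Friday, run empty vector, eight mutants and three wild-type dilutions, looking for one that leaves half the acceptor at ten minutes. Check that short products separate from the acceptor.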